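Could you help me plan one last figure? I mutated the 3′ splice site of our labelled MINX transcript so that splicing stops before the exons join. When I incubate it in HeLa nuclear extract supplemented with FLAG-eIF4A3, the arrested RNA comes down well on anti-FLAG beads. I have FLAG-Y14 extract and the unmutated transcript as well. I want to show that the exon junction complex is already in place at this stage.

Your band could reflect eIF4A3 merely recruited to the spliceosome. Splice with each bait present, then split the reactions without crosslinking. Give one half 1% Empigen BB throughout binding and washing. This removes loosely associated eIF4A3, whereas the closed eIF4A3–MAGOH–Y14 clamp holds, so even the indirect binder Y14 should retrieve your normal spliced mRNA.

Claim deposition if both baits retain the arrested RNA above tag-only background in Empigen. An arrested version with a 15-nucleotide first exon, too short for deposition, should lose its eIF4A3 signal. Yields are poorly established, so compare both halves.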